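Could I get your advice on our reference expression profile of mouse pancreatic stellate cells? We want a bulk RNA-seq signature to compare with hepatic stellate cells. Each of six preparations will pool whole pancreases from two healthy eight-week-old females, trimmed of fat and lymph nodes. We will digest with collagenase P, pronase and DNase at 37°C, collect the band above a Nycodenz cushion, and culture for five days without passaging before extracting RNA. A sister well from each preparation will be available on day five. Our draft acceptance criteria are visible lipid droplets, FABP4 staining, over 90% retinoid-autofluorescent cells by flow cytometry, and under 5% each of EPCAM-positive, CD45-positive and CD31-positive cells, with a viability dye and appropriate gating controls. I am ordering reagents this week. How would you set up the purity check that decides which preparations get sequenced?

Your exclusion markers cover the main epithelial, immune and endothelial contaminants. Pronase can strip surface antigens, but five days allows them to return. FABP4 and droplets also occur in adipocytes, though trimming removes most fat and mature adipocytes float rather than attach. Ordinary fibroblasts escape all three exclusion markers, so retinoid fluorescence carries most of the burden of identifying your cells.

Could anything else escape those markers and also pass that gate? Whole pancreas brings its mesothelial covering into the digest, and none of your exclusions targets it. Reasoning only leaves that possibility open, but experimental results indicate that mesothelium can reach about a third of the cells even when over 90% are retinoid-positive, and that it expresses Fabp4 too. That fraction is poorly established and yours may differ, but anything near it would distort your comparison with liver.

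Order antibodies to GPM6A for mesothelium and SCA1 for stellate-type fibroblasts, plus primers for Msln, Upk1b and the fibroblast gene Dpt. Alongside your existing criteria, require under 5% GPM6A-positive and at least 90% SCA1-positive cells among all nucleated cells in the day-five sister well, as provisional cutoffs. Keep the retinoid requirement, because SCA1 alone will not exclude ordinary fibroblasts.

Where a preparation falls short, sort cells positive for retinoid and SCA1 and negative for F4/80, CD45 and CD31 before extracting RNA. Those samples can go forward once qPCR shows Dpt preserved and the two mesothelial transcripts far below their unsorted levels.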